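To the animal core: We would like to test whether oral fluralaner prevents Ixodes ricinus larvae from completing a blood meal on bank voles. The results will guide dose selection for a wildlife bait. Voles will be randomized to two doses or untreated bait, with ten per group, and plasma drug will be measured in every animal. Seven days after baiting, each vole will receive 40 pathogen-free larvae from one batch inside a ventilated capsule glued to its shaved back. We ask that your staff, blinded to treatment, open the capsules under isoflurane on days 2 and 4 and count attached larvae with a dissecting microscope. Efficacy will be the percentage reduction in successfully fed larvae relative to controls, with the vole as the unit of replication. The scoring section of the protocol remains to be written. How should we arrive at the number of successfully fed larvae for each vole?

Fluralaner reaches a larva through its meal, so I expect ticks to attach to treated voles and then die, often with their mouthparts still anchored. On control voles, healthy larvae should engorge and drop off, mostly between days 2 and 4. By day 4, the larvae left on the skin could therefore be mainly dead ones in the treated groups and a few slow feeders in the controls. An attachment count could make an effective dose look useless.

Subtracting the day 4 count from the day 2 count does not solve this, because a larva that disappears may have fed fully or died and fallen off. Nor would I count every larva containing blood, since a poisoned one may have taken a partial meal.

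The capsule makes a direct count possible. It prevents removal by grooming and retains detached larvae, so the successes should be lying inside when we open it. A single tick batch, randomization and blinding leave me little concern about differences in tick vigor or scorer expectations. Plasma measurements will show whether a vole ate too little bait.

The remaining difficulty is timing. A low dose might slow feeding without stopping it, and calling every unfinished larva a failure on day 4 would flatter that dose, which matters when choosing a bait.

I would define a successfully fed larva as one that is fully engorged, detached and alive, and I am confident this answers your question better than attachment does. At each opening, we would collect all loose larvae and classify both those and the attached ones as flat, partly fed or engorged, and as alive or dead by their leg response to touch after time to recover from the isoflurane. Attached larvae would stay in place. Each vole's result would be its cumulative number of successes out of the 40 applied.

I would write in two precautions. We should reconcile the counts to 40, reporting missing larvae separately, and if live larvae remain attached on day 4, we should continue daily checks in all groups until they drop or die.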